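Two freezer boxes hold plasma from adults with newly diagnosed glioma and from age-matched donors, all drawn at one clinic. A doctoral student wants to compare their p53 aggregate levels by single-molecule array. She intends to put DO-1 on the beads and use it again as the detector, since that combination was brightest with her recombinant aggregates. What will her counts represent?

A same-antibody sandwich counts anything bearing two accessible copies of its epitope. Healthy p53 forms dimers and tetramers, so her counts probably include normal protein, lifting donors towards patients. Removing that contribution requires a feature folded p53 hides. She should therefore capture with DO-1 and detect with PAb240, whose epitope appears on unfolding, including in monomers.

Recombinant brightness reveals nothing about donor background. She should test both detectors on at least ten plasmas per group, keeping whichever separates them with donors near the blank, even if it is dimmer.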